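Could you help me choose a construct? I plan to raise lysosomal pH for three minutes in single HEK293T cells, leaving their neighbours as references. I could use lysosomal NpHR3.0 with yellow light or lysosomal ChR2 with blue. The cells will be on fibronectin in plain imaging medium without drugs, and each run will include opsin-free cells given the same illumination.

Most people would worry first about light damage, but your illuminated opsin-free cells will reveal that. I am more concerned that one option relies on a passive leak beating an active pump. When a leak carries several kinds of cation, it may discharge the voltage holding the pump back, and so bring in more acid than it releases.

That is the suspected, though unproven, story with ChR2 and V-ATPase. With the pump running, as yours will be, ChR2 makes HEK293T lysosomes more acidic. Your supposedly alkalinised cell would have moved the opposite way.

Take NpHR3.0. ChR2's proton conductance produces a pH rise only when V-ATPase is inhibited, whereas this chloride pump produces one unaided. Coexpress it with lysosomal pHluorin, aim 594 nm light at the chosen cell, and image with dim 488 nm light. Use the lowest power that clearly brightens pHluorin over one to three minutes while leaving your opsin-free cells unchanged.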